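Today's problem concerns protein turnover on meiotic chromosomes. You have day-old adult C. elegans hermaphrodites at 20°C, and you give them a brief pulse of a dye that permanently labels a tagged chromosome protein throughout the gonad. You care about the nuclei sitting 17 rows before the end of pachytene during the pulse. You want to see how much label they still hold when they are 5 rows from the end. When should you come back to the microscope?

Most of you will subtract, recall one row per hour, and say twelve hours. Come back then, and your nuclei will only be near row nine. That rule averages travel from meiotic entry onward, and nuclei lose speed as they go. They leave the transition zone at about 1.2 rows per hour, drop to 0.79 with twenty rows of pachytene left, and manage just 0.57 over the last twelve.

So cut the journey into legs, and divide each by its own speed. Five rows at 0.79 take a little over six hours. Seven rows at 0.57 take a little over twelve. Return after eighteen or nineteen hours, half again your first guess.

The evidence behind those speeds is modest, so check them if you can. Turn three rows of Dendra2-tagged histone red with 405 nm light, wait about ten hours, and divide the distance the band's center moved by the wait. Do that in five or more gonads per region, and replicate it. Otherwise, add time points a few hours either side.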